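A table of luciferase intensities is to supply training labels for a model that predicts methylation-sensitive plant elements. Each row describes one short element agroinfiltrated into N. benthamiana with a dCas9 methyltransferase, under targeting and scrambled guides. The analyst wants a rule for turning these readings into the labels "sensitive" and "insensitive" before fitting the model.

Labeling every unchanged row insensitive could teach the model to reject responsive elements that the leaf had already methylated.

Write the signal as L × E × B × f(m), where L is the leaf factor, E the effector's untargeted effect, B the effect of targeted binding, and f the activity at methylation level m. Dividing targeting by scrambled within a leaf gives B × f(edited)/f(baseline). Dead enzyme gives B, assuming equal binding. Their quotient is therefore R = f(edited)/f(baseline).

If the baseline is saturated, a methyltransferase yields R = 1 whatever the shape of f. Only lowering m can expose the dependence. So collect active and dead dCas9-TET1 readings, checking binding with dCas9 alone. Because m appears to change locally, keep central and terminal guides separate. Test log R against zero across plants. For TET1, negative values mean methylation supports activity, and positive values mean repression.

Saturation remains thinly supported, so measure m by bisulfite sequencing under both guides. Leave nulls unlabeled unless m changed, and test methylation gain for saturated elements in methylation-free yeast, where negatives cannot establish plant insensitivity.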